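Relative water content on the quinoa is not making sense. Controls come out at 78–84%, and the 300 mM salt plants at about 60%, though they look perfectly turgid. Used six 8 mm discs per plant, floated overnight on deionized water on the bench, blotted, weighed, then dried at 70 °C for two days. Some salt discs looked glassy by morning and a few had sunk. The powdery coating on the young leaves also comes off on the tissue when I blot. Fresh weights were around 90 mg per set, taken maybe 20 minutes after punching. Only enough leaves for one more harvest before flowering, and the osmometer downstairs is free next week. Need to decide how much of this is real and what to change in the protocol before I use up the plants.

Much of that gap is probably artifact. Salt-loaded discs overfill on deionized water, and glassy, sinking ones are waterlogged, inflating turgid weight. The 20 minute delay lowers both groups, and the powder is salt bladders, whose loss distorts the weights.

For the last harvest, I'll change these things:

- I'll use fully expanded leaves, gently brush off the bladders first, and punch straight into preweighed, capped tubes.
- I'll float discs in dim light for about 3 to 4 hours, first weighing spares hourly to find where rapid uptake ends, and reject glassy ones.
- I'll freeze brushed tissue from the same leaves, sealed, for sap osmolality.

Even short floating can understate RWC after osmotic adjustment. Higher osmolality would fit that explanation, and adding pressure chamber water potential would show whether turgor is maintained.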